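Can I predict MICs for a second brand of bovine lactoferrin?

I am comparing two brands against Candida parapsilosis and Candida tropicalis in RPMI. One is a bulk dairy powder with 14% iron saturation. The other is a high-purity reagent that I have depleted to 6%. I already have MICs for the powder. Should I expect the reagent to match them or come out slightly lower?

Its MICs could be about 16 times higher if it is largely intact and the powder is rich in fragments. Certain fragments probably contribute far more activity than their abundance suggests, and counting empty iron sites misses them. That estimate comes from few products, so check your pair.

Start with SDS-PAGE, loading 100 μg as well as 2 μg to bring out faint fragments, and back it up with MALDI-TOF.

Then assay both brands as supplied, depleted and iron-loaded. To deplete, dialyse for one day in pH 3 citrate and one in water. To load, add two equivalents of ferric nitrilotriacetate and dialyse. Recheck protein concentration and obtain ICP-MS iron values before testing everything in one run, reaching 1,024 μg/ml.

Depleted against depleted reveals the brand effect, while each brand's own series reveals the iron effect. Do not trust a lone twofold shift.

Expect an active powder to survive dialysis but fail once loaded. Neither observation excludes fragments, whose role you can test with a controlled digest of the reagent.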